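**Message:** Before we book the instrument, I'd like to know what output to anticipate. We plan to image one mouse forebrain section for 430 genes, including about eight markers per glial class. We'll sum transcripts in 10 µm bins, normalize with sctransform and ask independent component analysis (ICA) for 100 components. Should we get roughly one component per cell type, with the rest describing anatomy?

**Reply:** The forecast turns on the fact that you are asking for joint patterns from observations that will each contain very little. Members of a set reveal their connection by being high in the same places. If each place yields only a few detections, that connection is probably too weak to hold them in one component.

Your eight microglial markers are such a set, and a typical bin will contain only a fraction of a cell. I would expect something like a quarter of the components to describe a single gene, and about half to rest on three genes or fewer. Clustering will suffer, and you might blame a perfectly good panel.

You can do better with the same images. Although cell-sized bins tend to break signatures up, bins of about 40 µm still deliver microglia, astrocytes and endothelial cells as multigene components, together with anatomical regions. ICA can separate cell types that share a bin. Start there, and compare 10, 20, 30, 60 and 90 µm. For every component, tally the genes whose loadings are three or more standard deviations from the mean. The proportion with a tally of one should jump at the small end of the series. Settle on a width safely larger than that, and check that each glial class appears with several of its markers.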